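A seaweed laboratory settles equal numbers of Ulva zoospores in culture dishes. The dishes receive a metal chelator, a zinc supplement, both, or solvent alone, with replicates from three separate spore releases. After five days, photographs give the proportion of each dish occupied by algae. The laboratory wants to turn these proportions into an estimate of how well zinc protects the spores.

Begin with what produces coverage. If there are N spores per unit area, a fraction s survives, each survivor occupies area a, and each dead spore occupies area d, then, ignoring overlap,

C = N[sa + (1 − s)d] = Nd + Ns(a − d).

While a chelator arrests development, a is close to d. The term containing survival vanishes, so living and dead populations give nearly the same coverage. Extra replication cannot restore that term. Survivors must be allowed to enlarge.

Therefore, photograph at the end of exposure, change every dish to ordinary medium, check that spores remain, and photograph about four days later. At both times, compute

P = C(chelator plus zinc) − C(chelator alone).

If survivors reach similar sizes, P = N(a − d)Δs, where Δs is the survival difference. Identical handling keeps N comparable. An early positive P indicates growth during exposure, whereas an exclusively late one indicates preserved capacity to recover.

Evidence for delayed protection is limited and comes from chytrids. Check it in Ulva across several chelator doses, allowing longer if germlings develop slowly.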